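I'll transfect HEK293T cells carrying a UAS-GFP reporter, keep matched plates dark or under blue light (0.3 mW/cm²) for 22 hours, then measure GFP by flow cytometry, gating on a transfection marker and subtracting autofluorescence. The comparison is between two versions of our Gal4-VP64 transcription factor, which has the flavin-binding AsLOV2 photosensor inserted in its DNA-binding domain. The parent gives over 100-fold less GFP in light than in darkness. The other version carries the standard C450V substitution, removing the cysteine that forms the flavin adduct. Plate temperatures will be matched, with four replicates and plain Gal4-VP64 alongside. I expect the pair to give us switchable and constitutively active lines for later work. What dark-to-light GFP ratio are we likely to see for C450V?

A ratio near one requires that light neither alters the readout generally nor switches the mutant protein. The first condition is well covered. Temperatures are matched, autofluorescence is subtracted, and plain Gal4-VP64 will reveal phototoxicity or GFP bleaching.

The second rests on the reputation of C450V as a dark-state mutant. The substitution prevents the cysteine adduct, but it leaves a flavin that still absorbs blue light. In a reducing cytoplasm, that excited flavin can accept an electron and a proton to form the neutral semiquinone. This protonates N5, just as adduct formation does, and N5 protonation is what rearranges the neighbouring glutamine and releases the Jα helix. The mutant therefore retains a route to the lit conformation.

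That route is less efficient, so the question is whether the illumination is too weak for it to matter. At about 450 nm, 0.3 mW/cm² delivers roughly 7 × 10¹⁴ photons per cm² per second. With a flavin cross-section near 5 × 10⁻¹⁷ cm², each molecule is excited about every 30 seconds, or some 2,500 times in 22 hours. Even a 1% reduction yield would convert molecules in about an hour, and reoxidation taking tens of minutes would leave a substantial fraction switched. Neither rate is known for this construct, but the dose clearly cannot be dismissed. The parent's response of over 100-fold also shows how tightly the lit conformation is coupled to loss of activity.

I would therefore expect C450V to remain repressed by light, with a dark-to-light ratio of several-fold and possibly tens-fold, probably below the parent's. Results differ between labs, however, and some find the mutant unresponsive. Run the comparison, but plan on plain Gal4-VP64 for the constitutively active line unless C450V proves insensitive under this illumination.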